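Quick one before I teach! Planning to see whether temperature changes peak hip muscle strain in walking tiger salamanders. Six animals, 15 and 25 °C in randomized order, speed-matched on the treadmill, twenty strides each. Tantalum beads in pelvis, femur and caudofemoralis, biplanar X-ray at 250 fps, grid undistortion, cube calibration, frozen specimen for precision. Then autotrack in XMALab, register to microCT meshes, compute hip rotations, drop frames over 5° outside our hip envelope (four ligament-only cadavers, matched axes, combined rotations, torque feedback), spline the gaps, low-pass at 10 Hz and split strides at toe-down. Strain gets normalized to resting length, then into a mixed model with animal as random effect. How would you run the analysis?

Following the caudofemoralis through a stride, I expect it to be longest near full femoral protraction and shortest late in retraction. Peak strain therefore occurs around the extremes of hip motion, which is where the envelope rule is most likely to remove frames.

Is the envelope a trustworthy limit? Matched axes, combined rotations and torque feedback make it a good one, and removing muscle usually widens the range. Still, it describes four other animals at a chosen torque. A living salamander loads a compliant, cartilaginous hip with body weight and muscle force, and small registration errors on such a tiny femur could add several degrees. A real pose could land more than 5° outside. Splining across that gap would probably shave the peak, and if one temperature produces larger excursions, it would lose more. That could hide or distort the effect. Besides, the distance between muscle beads doesn't depend on the calculated hip angle, so an odd angle alone is no reason to discard it.

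The 10 Hz filter worries me less, since strides at roughly one per second should retain their shape, and 250 fps is ample. Speed matching and randomized order address the obvious confounds. A small, wet animal can drift from its nominal temperature, but a ten-degree contrast should survive if the treadmill area is held at the test temperature. Using one resting length per animal keeps normalization from creating a difference.

I would make one change: use the envelope to flag frames for inspection instead of deleting them. Remove or retrack frames only for evidence of tracking failure, such as swapped beads, high reprojection error or changing distances between beads in one bone, judged against your frozen specimen. Then filter, split and model as planned, omitting any stride whose peak falls in a gap. I'm fairly sure automatic deletion risks biasing peak strain, though I can't say by how much.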